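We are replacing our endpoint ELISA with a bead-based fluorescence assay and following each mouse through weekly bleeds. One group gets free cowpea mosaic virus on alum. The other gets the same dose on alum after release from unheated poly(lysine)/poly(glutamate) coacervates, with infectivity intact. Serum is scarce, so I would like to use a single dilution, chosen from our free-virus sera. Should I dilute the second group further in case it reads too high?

Plan for lower IgG in the coacervate group, and add more concentrated serum dilutions. The polypeptides remain after release and may shield epitopes or compete for alum, so neither intact infectivity nor poly(lysine)'s adjuvant reputation justifies expecting a high signal. Switching to beads does not change that, and extra dilution could push real responses below detection. Evidence is limited and may not transfer to your virus. Titrate a few sera from each group against native particles first, then set the range and compare geometric mean titers at each bleed.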